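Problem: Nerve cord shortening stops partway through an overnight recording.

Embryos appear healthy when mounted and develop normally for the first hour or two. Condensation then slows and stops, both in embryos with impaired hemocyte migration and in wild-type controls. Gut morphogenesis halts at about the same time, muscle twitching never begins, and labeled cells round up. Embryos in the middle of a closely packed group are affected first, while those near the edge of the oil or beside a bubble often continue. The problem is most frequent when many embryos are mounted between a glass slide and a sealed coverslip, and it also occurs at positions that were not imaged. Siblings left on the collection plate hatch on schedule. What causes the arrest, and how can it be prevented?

The embryos are almost certainly running out of oxygen. Glass and sealant admit essentially none, so a crowded group exhausts the supply in the oil within an hour or two. This explains why central embryos arrest first while those beside a bubble or the oil edge continue. Arrest at unimaged positions argues against phototoxicity, and arrest in wild-type controls shows that it is independent of the hemocyte defect.

The best remedy is to mount on a gas-permeable membrane, such as a Lumox dish. Attach dechorionated embryos to a coverslip with a thin film of heptane glue, cover them with a little halocarbon oil, and place the membrane against the oil, leaving its other face open to air. Use No. 1.5 coverslips as spacers to prevent compression. Mount about ten to fifteen embryos, at least one embryo length apart, and remove the extras, since they consume oxygen whether imaged or not. Make sure the stage holder does not seal off the membrane.

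On an inverted microscope, an uncovered layer of oil in a glass-bottomed dish also works well. Use just enough to cover the embryos, with damp tissue and a loose lid to prevent drying. If only glass slides are available, mount a few embryos near the edge of a small oil drop under a bridged coverslip and leave the sides open.

To confirm the cause, leave a crowded, sealed mount and a sparse, ventilated one beside the microscope overnight and compare hatching. If ventilated embryos still fail, check for flattening or shriveling, and shorten the bleaching and drying steps. If they fail only on the microscope, measure the temperature at the sample and hold it at 22 to 25°C.

Exclude affected recordings from condensation measurements, including the period before the arrest, because hypoxic slowing can mimic the hemocyte phenotype. In subsequent runs, intermingle the genotypes at recorded positions and require continued gut morphogenesis and the onset of twitching before scoring an embryo.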